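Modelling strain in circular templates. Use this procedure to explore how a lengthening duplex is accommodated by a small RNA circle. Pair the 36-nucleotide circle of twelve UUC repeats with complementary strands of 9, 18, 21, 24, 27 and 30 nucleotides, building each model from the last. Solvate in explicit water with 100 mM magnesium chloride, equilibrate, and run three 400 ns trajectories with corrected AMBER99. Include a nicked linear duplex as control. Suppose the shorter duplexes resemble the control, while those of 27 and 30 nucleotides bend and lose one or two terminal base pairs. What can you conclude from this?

The geometry provides an independent check. An A-form duplex rises about 0.28 nm per base pair, while stretched single-stranded RNA spans roughly 0.6 nm per backbone step. A 24-base-pair duplex is therefore about 6.5 nm long, with nearly 8 nm of linker available to join its ends. At 27 base pairs, roughly 7.5 nm must be bridged by only 6 nm, and at 30 the shortfall is much larger. Something must bend or unpair.

Salt could influence this, since magnesium stabilises pairing, eases bending and equilibrates slowly in simulations. To overturn the interpretation, however, it would have to remove a shortfall of one to several nanometres imposed by the covalent backbone. It can plausibly shift the balance between bending and peeling, but not abolish the strain. Ordinary end fraying is also a poor explanation, because the shorter duplexes and nicked control share the same ions and force field without showing this behaviour.

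The simulations thus support the conclusion that this circle accommodates about 24 base pairs with little distortion, while by 27 the taut linker bends the duplex and peels its ends. The exact number of opened pairs is model-dependent. Such peeling could assist strand displacement during rolling-circle copying, although these trajectories do not demonstrate that process.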